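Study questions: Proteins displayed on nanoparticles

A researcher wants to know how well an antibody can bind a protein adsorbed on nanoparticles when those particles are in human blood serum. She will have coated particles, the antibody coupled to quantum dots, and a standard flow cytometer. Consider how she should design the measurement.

**Why isn't staining in buffer enough?**
It can greatly overpredict binding. For adsorbed transferrin or corona IgG on polystyrene, half-strength serum or plasma gives roughly 5–20% of the buffer signal.

**What should she compare?**
She should compare titration plateaus in buffer and 50% target-depleted serum, read unwashed against probe-only blanks at equal particle concentration.

**What if serum reads lower?**
She should apply serum only before labelling, testing for epitope loss or coverage, and only afterwards, testing for optical interference or probe loss. If neither lowers the signal, she reports both values and concludes that serum hinders binding.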